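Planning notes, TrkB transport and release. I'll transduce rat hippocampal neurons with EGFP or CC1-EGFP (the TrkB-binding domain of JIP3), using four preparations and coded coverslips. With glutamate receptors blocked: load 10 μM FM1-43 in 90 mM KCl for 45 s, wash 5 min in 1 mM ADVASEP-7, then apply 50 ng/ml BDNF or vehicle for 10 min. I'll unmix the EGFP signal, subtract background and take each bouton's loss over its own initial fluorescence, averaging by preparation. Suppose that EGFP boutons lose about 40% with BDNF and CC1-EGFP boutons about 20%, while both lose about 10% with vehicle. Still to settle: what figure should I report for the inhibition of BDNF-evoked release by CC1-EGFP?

Let's put the four numbers on the board. EGFP boutons lose 40% with BDNF and 10% with vehicle, so BDNF accounts for 30 percentage points. CC1-EGFP boutons lose 20% and 10%, leaving 10 points. Comparing 20 directly with 40 would give 50% inhibition, but that includes spontaneous release, washout and bleaching, which occur without BDNF.

Now suppose CC1-EGFP boutons load less dye. We divide each bouton's loss by its own starting fluorescence, so one that loads half as much and releases the same fraction gives the same answer. Poor loading would only mislead us if much of the remaining signal were unreleasable background. To explain the whole effect, the releasable share would have to fall to about a third of the control value. With ADVASEP washing, EGFP unmixing and background subtraction, that is unlikely, and we can check the starting intensities in the images we already collect.

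Next we can ask whether simple subtraction is fair, since baseline and evoked loss draw on the same dye. If we treat them as independent fractional losses, BDNF removes 1 − 0.60/0.90, or 33%, in controls, and 1 − 0.80/0.90, or 11%, with CC1-EGFP. The ratio is still one third. Converting to first-order rates gives about 71% inhibition, so the choice of model hardly matters.

We should therefore report about 67% inhibition of BDNF-evoked FM1-43 release, calculated as 1 − (20 − 10)/(40 − 10). We calculate that within each of the four preparations, using its own vehicle values, and give the mean and its uncertainty alongside the four raw losses. In words, CC1-EGFP reduces the vehicle-corrected response over ten minutes by about two thirds, from 30% to 10% of initial fluorescence.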